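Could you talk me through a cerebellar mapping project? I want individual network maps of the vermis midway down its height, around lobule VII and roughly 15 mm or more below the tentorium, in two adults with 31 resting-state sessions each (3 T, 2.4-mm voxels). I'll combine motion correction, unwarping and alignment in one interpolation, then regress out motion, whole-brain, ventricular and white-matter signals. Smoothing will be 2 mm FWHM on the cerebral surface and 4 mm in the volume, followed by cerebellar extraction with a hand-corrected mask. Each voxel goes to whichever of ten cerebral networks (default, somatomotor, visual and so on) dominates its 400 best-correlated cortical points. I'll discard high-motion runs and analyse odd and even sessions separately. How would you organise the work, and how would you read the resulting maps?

Correlation-based network mapping was developed largely on cerebral cortex, where surface processing helps keep neighbouring tissues apart. Applied in a volume, it relies on each voxel's signal being local. Smoothing before cerebellar extraction could mix in occipital signal and create false visual territory. However, a 4 mm kernel has a standard deviation of 1.7 mm, so even with 2.4 mm voxels and modest misalignment, mixing extends only several millimetres. At 15 mm below the tentorium, it is negligible.

The method also assumes adequate signal and territories wider than the blur. The vermis is narrow and finely folded, so voxels mix folia and some fluid, and a winner is assigned even when correlations are weak. Thirty-one sessions should support patches several voxels across, although thin strips and close votes will remain uncertain.

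The plan can proceed as described. First discard high-motion runs and check alignment, masks and vermal signal quality. After the stated preprocessing, define each person's ten cerebral networks and assign cerebellar voxels separately for odd and even sessions, retaining correlation strength and the winner's margin among the 400 points. Then seed the reproducible patches to check that they recover the assigned cerebral network, and pool sessions for the final maps.

Reproducible patches with clear margins can be read as that individual's preferential coupling between vermis and cerebral networks, including any visual patch at this depth. Unstable borders should be marked as mixed or unresolved. The labels describe dominant functional coupling, without establishing direct anatomical connections.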